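Clear agar means few bacteria, or so a microbiologist raised on broth would think. My reading says that transparent zones around swimming Bradyrhizobium colonies can be crowded with viable cells, possibly because thin, hazy agar hides more than liquid does.

Egg testing has a comparable trap. Antibody assays can detect most of a large dose in baked food but, inexplicably, under half of a trace, so corrections derived from large doses leave traces underestimated. Neither calibration survives the change of sample.

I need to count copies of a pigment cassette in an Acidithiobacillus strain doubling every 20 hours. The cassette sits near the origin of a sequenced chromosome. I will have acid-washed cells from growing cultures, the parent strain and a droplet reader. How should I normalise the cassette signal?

Picking any housekeeping gene would rely on other species' rates to make location unimportant, and transplanted rates predict their old owners' behaviour. Textbook fork speed is my broth: it could conceal abundant partly replicated DNA, making one cassette look like more.

That is only a suspicion here, but even a bacterium doubling every 44 hours can show 1.3–1.7 for one origin-proximal copy against the terminus, probably through replication. I will normalise to a single-copy gene within 10 kb, outside the homology arms and absent from the vector. In replicate parent cultures at the same stage, I will measure the native site against that neighbour for a baseline, and against a terminus gene to learn the real bias.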